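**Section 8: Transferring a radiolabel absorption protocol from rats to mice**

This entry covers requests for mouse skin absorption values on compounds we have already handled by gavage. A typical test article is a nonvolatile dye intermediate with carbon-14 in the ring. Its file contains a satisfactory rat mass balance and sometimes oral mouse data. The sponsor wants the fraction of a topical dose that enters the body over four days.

1. **Collect expired air, including at the lowest dose.** Negligible exhalation in rats does not carry over to mice, even with a ring label, and oral mouse values set no ceiling. Omitting CO₂ may cost about a quarter of dermally absorbed label. Support for that size is slim, so never use it as an adjustment.
2. **Use one sealed, flow-through glass metabolism chamber per animal, and shield the site.** Grooming would add oral uptake.
3. **Fit paired isopropanol traps, then paired 1 N NaOH traps, on ice.** The solvent retains organics and the alkali retains CO₂.
4. **Renew them at 4, 8, 12 and 24 hours, then daily.** Count each alone, because breakthrough calls for more frequent changes.
5. **Run a dosed, animal-free chamber.** This distinguishes evaporation from exhalation.
6. **Total the exhaled label, excreta, cage rinse, gut contents, tissues and carcass.** These represent absorption. Washed site skin is only potentially absorbable and gets its own line.
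7. **Retire the traps only after a matching, full-length pilot finds negligible exhalation.** A shorter run can miss late losses.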